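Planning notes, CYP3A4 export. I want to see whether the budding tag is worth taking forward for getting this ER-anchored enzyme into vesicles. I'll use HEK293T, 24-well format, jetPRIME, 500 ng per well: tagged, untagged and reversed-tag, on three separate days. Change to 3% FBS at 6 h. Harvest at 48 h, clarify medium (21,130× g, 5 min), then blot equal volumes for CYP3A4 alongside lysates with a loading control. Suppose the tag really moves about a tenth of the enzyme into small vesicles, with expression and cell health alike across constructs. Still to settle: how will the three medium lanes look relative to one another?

The tagged medium lane should have the strongest CYP3A4 band on all three days, while the untagged and reversed-tag lanes should be faint or blank and similar to each other. The tagged protein will run higher than untagged enzyme by the mass of the tag.

CYP3A4 is anchored in the ER with its catalytic domain facing the cytosol, so it has no ordinary route into the medium. The controls will release only a little through basal shedding and cell death. With expression and cell health alike, that background is shared, and tag-driven export adds to it.

The clarifying spin is fairly hard, so could it remove the vesicles before I blot them? It would have to pellet nearly all of them to erase the difference. As a rough estimate, a 100 nm vesicle moves 2 to 4 mm in five minutes at 21,130× g, in a liquid column about 15 to 20 mm deep. Cells, debris and many large vesicles will pellet, but most small vesicles will stay in the supernatant. The spin can stay as it is.

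The medium band will be modest beside the lysate. Loading 20 µL from about 500 µL samples 4% of the exported tenth, or roughly 0.4% of the well's enzyme. That should be within reach of a sensitive blot for an overexpressed protein, with a longer exposure for the medium lanes. The three lysates will look about equally strong, since a 10% loss is within ordinary blot variation, and the loading controls should match.

I'll compare the three medium lanes on the same exposure within each day, relative to their own lysates. A repeatable excess in the tagged lane over both controls is enough to take the tag forward to vesicle isolation.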